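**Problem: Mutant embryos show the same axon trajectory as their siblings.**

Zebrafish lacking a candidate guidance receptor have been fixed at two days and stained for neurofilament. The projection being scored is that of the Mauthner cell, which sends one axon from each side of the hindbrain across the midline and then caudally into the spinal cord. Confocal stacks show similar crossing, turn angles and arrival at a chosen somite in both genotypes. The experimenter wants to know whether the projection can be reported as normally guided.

**Action:** The usual first step is to confirm the scores blind and, if they hold, report that no defect was detected. That is appropriate for this projection.

Normal angles and arrival deserve suspicion when the labeled structure is a bundle of many axons. Part of a bundle can halt at a choice point while the rest completes the route. Such tracts need a check for thinning, made by dividing their maximum width after the turn by their width at the turn. A Mauthner projection consists of a single axon. If it stopped, it would be scored as failing to arrive, because it has no companions to finish the route in its place. A width ratio would reflect only that axon's caliber.

Follow each axon from its cell body so that other stained fibers are not mistaken for it. Include every adequately stained embryo, and treat the embryo as the unit of analysis. Give the proportions crossing and arriving, along with the difference in angle, each with a confidence interval. Restrict the conclusion to Mauthner axons at the stage examined.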